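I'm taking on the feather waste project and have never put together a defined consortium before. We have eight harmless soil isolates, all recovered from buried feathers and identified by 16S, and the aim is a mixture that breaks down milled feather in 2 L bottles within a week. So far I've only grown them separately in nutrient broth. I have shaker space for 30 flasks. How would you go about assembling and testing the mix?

I'd find the best single degrader, then keep only the partners that improve on it. Allow four rounds of a week each.

1. Screen each isolate, all eight together and an uninoculated control in triplicate, filling your 30 flasks. Use 50 mL per 250 mL flask at 30°C and 180 rpm. Per litre, autoclave 10 g milled feather, 0.5 g NaCl, 1.4 g dipotassium phosphate, 0.7 g monopotassium phosphate and 0.1 g magnesium sulfate at pH 7.5. Inoculate washed cells in equal shares to a total OD600 of 0.05.
2. Test the eight mixtures that each omit one isolate, with the same controls. This reveals helpers and antagonists. Poor degraders can also slow a mix by eating the peptides that good ones release, though some mixes benefit from them, so check before dropping any.
3. Compare eight promising combinations of two to four strains against your best single isolate and a blank. If your favourite includes a poor degrader, use two of those slots to try it at 10% and 50% of the inoculum. If none wins, use the single strain.
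4. Run the winner in 2 L bottles with vented caps and about 400 mL, or sparge larger volumes, since oxygen easily becomes limiting.

Score by dry feather loss on day seven, filtering, rinsing and drying to constant weight, then correcting for the blank. Feather particles make OD unreliable, but rising pH is a handy progress check. If everything starts slowly, add 0.1 g/L yeast extract throughout.

Freeze glycerol stocks now and rebuild the mix for each run, because subculturing shifts the proportions.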